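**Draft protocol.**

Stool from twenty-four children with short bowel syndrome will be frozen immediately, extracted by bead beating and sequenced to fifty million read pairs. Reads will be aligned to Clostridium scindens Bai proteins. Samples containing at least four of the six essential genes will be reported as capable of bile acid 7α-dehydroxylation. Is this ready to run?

**Comments.** Poor lysis of Gram-positive cells is the usual concern, but bead beating addresses it.

The vote assumes that its markers stay exclusive in an altered community. Wherever others share them, the target gets undeserved credit, as when a label for mouse skin touch cells marks mostly different cells in the mouth.

Here, baiA, baiB, baiCD, baiF and baiH can carry the vote in stool with scarcely any secondary bile acids, probably through homologs in other bacteria. Children lacking the pathway would pass, so revise first:

1. Make baiE decisive. Count baiG and baiI as support, without requiring either.
2. Add Oscillospiraceae, Dorea AM58-8 and Eubacterium c-25 references to reduce false negatives.
3. Start at 80% identity over 30 residues, since looser matching can admit baiE-like genes outside complete operons.
4. Check this provisional rule against bile acids in a subset.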